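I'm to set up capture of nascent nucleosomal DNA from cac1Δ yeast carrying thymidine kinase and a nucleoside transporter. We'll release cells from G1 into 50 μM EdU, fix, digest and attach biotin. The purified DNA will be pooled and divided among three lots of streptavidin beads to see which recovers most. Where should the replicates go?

Yeast ordinarily can't use EdU, but the kinase and transporter take care of that.

I also see a reagent acting on live cells before the readout, which can distort their behaviour. Recording pipettes can undercount neuronal connections, possibly because their leaking contents quieten synapses. Here, a dose of EdU that wild type tolerates can activate the checkpoint and cripple S phase in cac1Δ. For a maturation time course, I'd need an isotope shift and CsCl gradients in both strains.

To mislead me, though, that stress must bear on my conclusion, and I'm ranking beads. Each lot receives the same pool of DNA. Whatever the cells went through is identical in every tube and cannot create a difference between lots.

I'll keep the EdU and replicate the capture step, with three equal aliquots per lot, matched bead amounts and washes, and recovery expressed as a fraction of input.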